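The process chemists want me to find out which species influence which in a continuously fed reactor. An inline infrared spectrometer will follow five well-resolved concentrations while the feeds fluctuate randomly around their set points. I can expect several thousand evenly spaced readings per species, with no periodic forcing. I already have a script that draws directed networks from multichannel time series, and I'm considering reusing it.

A quick network from that script could show many influences that don't exist, even among species whose real relationships are linear. It uses partial directed coherence (PDC), and any second-order step could introduce a squared concentration. In a simulated network of five channels, giving one driver two quadratic couplings produces widespread false links in PDC and the directed transfer function. Phase-shuffled surrogates don't prevent it. For a reactor, that is a risk I need to check, especially as the results aren't consistent from lab to lab.

My main tool will be partial mutual information on mixed embedding (PMIME), which is slower but stays near the true structure in that setting. I'll choose the nearest-neighbour estimator and begin with a maximum lag of 5 readings, lengthening it if the chemistry takes longer. Any nonzero result becomes a link, though I should remember that an indirect one can slip in when a network is linear.

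Next I'll run the old script with 100 phase-shuffled surrogates at p < 0.05. If its network is far denser and very different, I'll suspect nonlinearity, but I can't offer that as proof of second-order kinetics.

Then I'll build a mock reactor with five channels and our record length and spectra. One version will give a single species two quadratic effects, as large as the kinetics plausibly allow. The other will be entirely linear. About 100 runs of each will let me count false and missing links for both methods.

Few false PDC links in both versions would justify keeping it for linear relationships. Otherwise I'll standardise the traces and substitute iterative amplitude-adjusted surrogates, keeping that repair if it makes false links rare without losing real linear ones.

If both methods fail, or the coupling proves nonlinear and confined to frequency bands, I'll tell the chemists the network is unresolved. If only PDC and its repair fail, I'll hand over PMIME's network.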